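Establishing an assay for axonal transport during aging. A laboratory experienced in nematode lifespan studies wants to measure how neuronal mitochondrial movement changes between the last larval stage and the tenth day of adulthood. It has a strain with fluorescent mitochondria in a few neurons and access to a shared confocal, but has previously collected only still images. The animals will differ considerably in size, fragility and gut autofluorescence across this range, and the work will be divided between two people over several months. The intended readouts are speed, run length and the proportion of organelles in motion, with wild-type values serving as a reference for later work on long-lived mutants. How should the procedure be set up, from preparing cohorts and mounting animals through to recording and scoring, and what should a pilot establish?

I would image separate animals at each age, in one defined axon segment, with several ages in every session so that age isn't confounded with date or operator.

1. Stagger cohorts from timed egg lays at 20°C to provide L4s and adults at days 1, 4, 7 and 10. Transfer daily during reproduction, avoiding FUdR because it can alter aging. Start with threefold excess for late ages, and freeze the strain.
2. Mount three to five worms on fresh 5 to 10% agarose pads with 0.1 µm polystyrene beads. Move old animals in liquid and use spacers to limit compression. Stay drug-free if possible, because in L4 touch neurons 3 mM levamisole can roughly double the moving fraction while slowing anterograde movement. If the worms still move, try 1 to 3 mM levamisole with the same dose and exposure time at all ages, and never pool treated and untreated recordings. Finish within 20 minutes.
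3. Choose a 50 to 100 µm segment clear of the gut, such as proximal PLM if labeled, at a fixed distance from the cell body. Record orientation and stage temperature.
4. Start with a 60x or 63x high-aperture objective, two frames per second and three-minute movies. Use minimal laser power, opening the pinhole to about two Airy units to tolerate drift.
5. Score blinded kymographs in Fiji. Define movement beforehand, for example as displacement above 2 µm, and fix a pause rule. Report speed and run length by direction, flagging runs cut short by the recording. Count stationary mitochondria too, since density affects the moving fraction.
6. Aim initially for 10 to 15 worms per age in each of three independent cohorts, with both people covering all ages. Analyze per-animal values, accounting for cohort and session.

The pilot should compare L4, day 1 and day 10. It should establish that animals stay still and recover, that dim moving mitochondria remain detectable in old worms, and that transport doesn't decline during illumination or time on the pad. If you need levamisole, compare each readout with and without it on the same type of pad, using about 15 worms per group, since its effect may vary with age, dose and neuron. Have both people score identical movies, and use the variance and event counts to set final numbers and movie length. Later mutant experiments will still need concurrent wild-type controls.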